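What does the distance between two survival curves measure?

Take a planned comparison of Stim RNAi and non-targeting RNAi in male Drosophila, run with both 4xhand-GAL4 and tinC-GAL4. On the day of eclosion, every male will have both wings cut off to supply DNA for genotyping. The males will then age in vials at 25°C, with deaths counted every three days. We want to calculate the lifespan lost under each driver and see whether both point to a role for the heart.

A survival curve records deaths from all causes together. Write the control death rate at age t as b(t), and the knockdown rate as b(t) + k(t) + w(t). Here w is the extra mortality that depends on carrying damaged wings, and k is every other effect of the knockdown. The distance between the curves reflects k and w combined.

In intact males, w is large when 4xhand-GAL4 drives Stim or Orai RNAi. Many have blistered or torn wings, and carrying them causes much of the early death, so the curves exaggerate k.

In this experiment, every male gives up its wings for genotyping on its first day. That sets w to zero, whether the damage would have come from failed wing hearts or from other cells that leave a fly too frail to cope. Controls undergo the same cut, so its ordinary cost belongs to b. Only k separates the curves, and the second driver needed to locate it is already included.

Proceed as planned. Subtract the knockdown median from the control median within each driver, and read a deficit under both as support for a cardiac role.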